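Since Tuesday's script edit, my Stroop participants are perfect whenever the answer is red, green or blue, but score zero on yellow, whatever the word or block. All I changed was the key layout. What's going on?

Most likely the scoring still expects yellow's old key, so correct presses are being marked wrong. Open a data file and compare the recorded key with the expected key on a few yellow trials.

- If the new key is recorded but the old one is expected, update the correct answer in the conditions file or scoring code. If they look identical, check for a capital letter or stray space.
- If no response is recorded, the new key is probably missing from the allowed keys or misnamed. PsychoPy, for example, can call ";" "semicolon", and number pad keys have their own names. Print what the key returns and use that exact name.
- If people consistently press a different key, check whether the instructions or stickers still show the old layout.

If none of that fits, compare the script with Monday's version, or move yellow to a plain letter key. Run a couple of trials per colour yourself before the next participant.

Where the presses were logged, you can rescore the data since Tuesday, although false error feedback may have slowed people on yellow and subsequent trials. If the presses were ignored, those RTs are lost. Defining the mapping once, and generating the allowed keys and scoring from it, will stop this recurring.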